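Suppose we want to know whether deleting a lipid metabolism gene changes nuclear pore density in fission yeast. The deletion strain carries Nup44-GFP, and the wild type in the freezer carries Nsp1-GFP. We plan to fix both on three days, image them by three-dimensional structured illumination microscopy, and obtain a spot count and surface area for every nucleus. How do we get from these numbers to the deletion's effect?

A quick mutant-to-wild-type ratio could credit the deletion with a difference between markers. Strains with different tagged nucleoporins give reproducibly different counts, though whether they differ in detection or in actual pores is unsettled.

Model the count as N = A × d × g × m × b × u. Here A is surface area, d is baseline density, g is the deletion's effect, m is the marker's offset, b is the day's variation, and u is the fraction of pores resolved.

Dividing by A removes nuclear size. Dividing again by the same day's mean control density removes d and any shared b, leaving g × (m/m₀) × (u/u₀), where zero denotes the control.

To cancel m, both strains need the same nucleoporin and fluorophore. Even that assumes the deletion leaves the offset unchanged, so confirm an important result with a second marker and its own control. Because u falls with crowding, also check changes against total nuclear fluorescence per area in unreconstructed images.

Use a Nup44-GFP wild type, match cell cycle stage and detection settings, and report the three daily ratios.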